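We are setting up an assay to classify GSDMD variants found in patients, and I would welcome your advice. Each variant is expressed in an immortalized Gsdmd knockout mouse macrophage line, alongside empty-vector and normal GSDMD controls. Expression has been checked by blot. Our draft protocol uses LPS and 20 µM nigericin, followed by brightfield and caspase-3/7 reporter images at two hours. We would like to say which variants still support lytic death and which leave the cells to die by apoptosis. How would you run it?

A swollen cell in such images can arise in two ways. Working GSDMD forms pores and causes pyroptosis, but nigericin can also swell cells that lack it, probably by osmotic action, even as their apoptotic caspases are running. An inactive variant could therefore pass as functional. Your reporter snapshot would miss the mistake, since both kinds of death give caspase-3/7 signal.

Above all, change the trigger to ATP, under which deficient macrophages can visibly shrink and break apart. I would proceed as follows.

1. Test both triggers on your two control lines, with blots for cleaved caspase-3 and caspase-8. This advice comes from primary mouse macrophages, and experience elsewhere is mixed, so confirm that ATP separates your controls.
2. Plate all lines at equal density and give them 100 ng/mL LPS for three hours.
3. One hour into priming, add the reporter and 0.1 µg/mL propidium iodide (PI).
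4. Take starting images and add 5 mM ATP, including to NLRP3-inhibited control wells. Resume imaging immediately, repeat every few minutes, and keep some wells going past two hours.
5. For every cell, compute the PI onset time minus the reporter onset time. There is no validated cutoff, so treat the range in your normal GSDMD line as simultaneous.
6. Count swelling with simultaneous signals as primary lysis. Count shrinkage and fragmentation with a clear reporter lead as apoptosis, even when PI enters eventually. Keep mismatches in an ambiguous category, and ignore blebs that resolve.
7. Plot both signals for each line, normalized to its own detergent-permeabilized well. Expect the curves to rise together when GSDMD works. Without it, a reporter lead of roughly an hour is a guide, although your line may differ.

Then classify each variant by which control it resembles in both shape and timing.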